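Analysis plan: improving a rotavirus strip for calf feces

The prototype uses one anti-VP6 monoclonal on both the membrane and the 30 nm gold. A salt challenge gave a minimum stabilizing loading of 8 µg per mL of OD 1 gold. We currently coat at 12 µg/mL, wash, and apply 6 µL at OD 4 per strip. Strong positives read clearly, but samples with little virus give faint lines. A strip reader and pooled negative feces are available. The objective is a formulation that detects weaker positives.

Vary antibody loading and conjugate OD together, going below as well as above the present settings. Simply adding detector could weaken the line. It binds VP6 throughout migration and may occupy the epitopes that the identical capture antibody needs. Neither washing nor the many copies of VP6 rules this out.

1. Prepare blocked, washed conjugates at 4, 8, 12 and 16 µg/mL, and reject any whose spectra show aggregation.
2. Test each at OD 0.5, 1, 2, 4, 6 and 8, always using 6 µL.
3. Run blanks, weak positives and strong positives in fecal extract, at least in duplicate.
4. Map line intensity and background against both factors. Fading with increasing detector suggests masking.
5. Select the stable condition with the strongest weak-positive line and clean blanks, extending the grid if it falls on an edge.
6. Compare its detection limit with the prototype's using replicated serial dilutions.

Evidence for masking is limited and laboratories disagree. Some strips peak near OD 0.5, while others improve until background intervenes around OD 4–6. The analyst must establish the direction from this grid.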